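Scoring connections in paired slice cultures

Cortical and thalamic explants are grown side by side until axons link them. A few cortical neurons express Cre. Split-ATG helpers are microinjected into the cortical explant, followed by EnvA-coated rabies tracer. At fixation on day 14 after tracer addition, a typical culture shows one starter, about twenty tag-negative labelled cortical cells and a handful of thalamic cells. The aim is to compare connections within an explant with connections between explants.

Run several cultures without Cre, using identical virus lots, doses and day 14 fixation, before scoring cortical cells as connected. Helper leak can supply enough TVA for direct tracer entry while the tag stays undetectable, potentially accounting for most of those twenty cells. The thalamic explant should remain unlabelled in controls; confirm this. Deduct the average control count from cortical counts only, then form the cortical-to-thalamic ratio. Recalculate with the worst control's count. Keep cultures that fail to exceed it, reporting their cortical labelling as indistinguishable from background.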